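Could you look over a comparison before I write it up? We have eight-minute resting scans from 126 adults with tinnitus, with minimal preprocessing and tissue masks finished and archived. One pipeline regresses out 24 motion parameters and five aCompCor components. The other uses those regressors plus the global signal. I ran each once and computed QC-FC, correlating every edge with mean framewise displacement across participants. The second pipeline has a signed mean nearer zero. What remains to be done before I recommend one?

A quick verdict from the signed mean could mistake cancellation for cleanliness, because large positive and negative correlations can average to zero. Add the median absolute QC-FC for both pipelines.

Your single runs are sufficient. They would be inadequate with ICA-AROMA, whose random initialization shifts even cohort-level scores, particularly when DiCER follows. That calls for about ten complete reruns, reported as a mean and range. You, however, are regressing motion parameters, principal components and a global average out of archived inputs. These calculations are deterministic, so another execution would return the same connectivity.

Go ahead with the outputs you have. Resample participants with replacement, using the same sample for both pipelines, and recompute the difference in median absolute QC-FC. Take the 2.5th and 97.5th percentiles of those differences as your interval. Next, calculate the rank correlation between QC-FC and the distance separating regions, and check that familiar networks survive cleaning. Recommend the pipeline with less motion dependence if the interval excludes zero and those checks are acceptable.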